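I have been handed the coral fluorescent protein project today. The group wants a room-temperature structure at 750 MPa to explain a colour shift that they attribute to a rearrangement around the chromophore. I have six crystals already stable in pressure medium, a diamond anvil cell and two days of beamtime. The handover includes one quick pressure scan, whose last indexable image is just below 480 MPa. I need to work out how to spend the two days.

Above all, I must park a fresh crystal overnight well below 480 MPa. Two-thirds of that is 320 MPa, so I will check that the scan's cell volumes are still linear there and reserve 12–16 hours on the first night.

I am tempted to spend that night at 750 MPa instead, but the lattice could be ruined before it arrived. If the scan ended at a conformational transition, the likely trouble is that molecules switched out of step with their neighbours. I cannot assume that a slower crossing would prevent that either.

Fainter spots at 320 MPa will not make me unload the crystal. In the morning I will reread the pressure, then try 50 MPa every 5–10 minutes, an untested pace. I will collect at the target when pressure and lattice dimensions level off, and look for a kink in volume against pressure.

This approach has little precedent, so my spare crystals are for longer waits or other parking pressures. If the barrel is actually unfolding, I should expect no benefit.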